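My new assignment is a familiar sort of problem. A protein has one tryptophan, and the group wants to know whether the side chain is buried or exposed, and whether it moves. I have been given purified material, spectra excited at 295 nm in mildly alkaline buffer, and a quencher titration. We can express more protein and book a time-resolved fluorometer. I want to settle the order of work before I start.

Everything depends on whose light this is. I would normally trust 295 nm to select tryptophan, but some protein tyrosines have pKa values of 7-8. Once ionized, they absorb there and emit at 340-345 nm, making a buried residue look more exposed and distorting the quenching slope.

So my first job is to mutate out the tryptophan and repeat the spectrum, keeping concentration, pH and settings unchanged. If almost nothing remains, I can use the existing data.

If a band remains, I will follow the mutant's 295 nm absorbance against pH beside free tyrosine. A rise around our working pH would suggest tyrosinate. That is limited evidence alone, so I must also exclude contaminants, unfolding and changes in any cofactor.

I would then express the protein with 7-azatryptophan in a tryptophan auxotroph and use 310 nm excitation with 380 nm detection. Unlabelled protein must show no band, and labelled protein must behave normally. Only then will I fit the anisotropy to r(t) = r₀exp(−t/θ). A θ around 1 ns means mobility, which supports exposure without proving it, while a θ matching overall tumbling means the residue is fixed.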